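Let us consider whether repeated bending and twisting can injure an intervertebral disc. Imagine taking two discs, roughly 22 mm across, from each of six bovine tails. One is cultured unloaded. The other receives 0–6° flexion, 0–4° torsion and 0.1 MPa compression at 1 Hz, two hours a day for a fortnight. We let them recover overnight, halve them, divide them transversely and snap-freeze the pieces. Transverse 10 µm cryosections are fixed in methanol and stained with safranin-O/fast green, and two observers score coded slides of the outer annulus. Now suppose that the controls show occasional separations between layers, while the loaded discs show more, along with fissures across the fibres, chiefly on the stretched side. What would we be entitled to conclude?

What does a gap on one of these slides actually record? Safranin-O and fast green colour the matrix, so a fissure is simply a place where matrix is absent or has parted. It carries no record of when that happened. Ice crystals, the blade and shrinkage in methanol can all open gaps in dense, layered annulus, and I suspect some of the separations in the controls arose that way.

Could preparation explain the whole result? If loading did nothing, I would expect similar tearing in both discs from each tail, since they are frozen, cut and stained alike. The tears should follow the blade direction or the natural planes between lamellae, with no preference for the side that was stretched. Instead I have an excess on coded slides, an additional kind of defect crossing the fibres, and a location that fits the applied strain. Artefact would have to track both the treatment and the bending direction. That would take a systematic difference in handling or block orientation, and nothing described suggests one.

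I also wonder whether loading changed the water content, and hence how the tissue froze. But the compression is modest, overnight recovery allows rehydration, and a residual difference seems a poor explanation for localised breaks across collagen bundles. The blade might enlarge defects in tissue that loading had already weakened, but that would still reflect injury. It would only make me cautious about treating fissure widths as their dimensions in the living disc.

I would conclude that this fortnight of combined flexion, torsion and compression caused structural damage to the outer annulus of cultured bovine discs, chiefly on the stretched side. The evidence is the excess over the paired controls, whose occasional separations represent background. The comparison does not apportion the damage among the three loads or establish that the same movements injure a human spine.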